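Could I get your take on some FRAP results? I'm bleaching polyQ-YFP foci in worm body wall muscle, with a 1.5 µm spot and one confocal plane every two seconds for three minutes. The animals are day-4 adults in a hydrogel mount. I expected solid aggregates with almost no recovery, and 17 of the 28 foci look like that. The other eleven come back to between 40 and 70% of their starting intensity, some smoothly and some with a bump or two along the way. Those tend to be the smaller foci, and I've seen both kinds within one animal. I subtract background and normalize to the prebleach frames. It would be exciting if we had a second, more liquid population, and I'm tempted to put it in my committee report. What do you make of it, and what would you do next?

I'd suspect movement before a liquid population. Small foci easily drift through a single plane, and true recovery shouldn't be bumpy. Soluble YFP refilling the spot could explain the smooth curves, since it contributes proportionally more around small foci.

If your hydrogel is Pluronic F127, adults can crawl unless flattened to about half their diameter with 30 µm spacer beads. Even then, foci can shift by your spot's width.

Movement varies between mounts, so replay those eleven movies and measure unbleached neighboring foci. If they fluctuate with the bumps, exclude the trace, applying the same rule to all 28.

Then repeat with 5 to 10 mM levamisole, taking short z-stacks every five to ten seconds. Track each focus, subtract the adjacent cytoplasmic signal, and normalize to an unbleached focus. Include fixed worms to control for reversible YFP bleaching.

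If small foci still recover, you have evidence of exchange, though liquidity needs more, such as fusion and rounding. For now, report "apparent recovery in 11 of 28 foci, with motion controls pending."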